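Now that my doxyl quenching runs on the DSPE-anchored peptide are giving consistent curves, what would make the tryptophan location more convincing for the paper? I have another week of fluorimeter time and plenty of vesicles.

The most convincing addition would be an independent measure of water exposure, so I'd run acrylamide quenching. Use 0 to 0.25 M with 295 nm excitation, correcting for dilution and acrylamide absorbance. Compare the vesicle-bound peptide with the unanchored peptide in buffer, or N-acetyltryptophanamide, since the DSPE conjugate may form micelles on its own. Strong protection from acrylamide and a blue-shifted emission maximum would both support burial.

If 16-doxyl stearic acid quenches but 5-doxyl doesn't, rely on those two measurements and don't calculate a depth, because the 16-doxyl group may be looping up to a surface tryptophan. Check that the 5-doxyl probe incorporated, and confirm binding with di-8-ANEPPS-labelled vesicles, since unbound peptide also looks exposed.

Next, show that the result belongs to fully bound, uncrowded peptide. Repeat the doxyl comparison at twice the lipid concentration and at peptide-to-lipid ratios of about 1:100 and 1:500. An unchanged profile argues against free peptide or aggregation affecting it. If you've used only two doxyl positions, add a third if you have one, ideally bracketing the strongest quenching.

I'd allow two days for acrylamide, one for those controls and two for repeating the key measurements, aiming for three independent vesicle preparations. Fresh batches matter even with plenty left, because repeats from one batch miss variation in quencher loading. If a transmembrane peptide with a known tryptophan depth is available, run it alongside as a calibration.

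In the paper, show the blank-subtracted spectra, acrylamide plots and doxyl profile together. If they support a depth, state the assumed probe depths and give the location as a range, because their uncertainty usually exceeds the fitting error.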